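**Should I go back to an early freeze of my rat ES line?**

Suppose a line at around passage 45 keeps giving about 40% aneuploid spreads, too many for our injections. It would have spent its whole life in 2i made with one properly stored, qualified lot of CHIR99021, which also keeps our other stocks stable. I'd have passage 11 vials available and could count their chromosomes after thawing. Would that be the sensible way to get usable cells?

Yes, go back to the earlier stock.

The inhibitor is worth suspecting when aneuploidy climbs after rat ES cells move to a different source of CHIR99021. That can affect half or more of the cells within a few passages while they continue to look healthy, and it is why a new source needs a side-by-side karyotype comparison before use.

In your case there is no such move. The line has only ever seen one qualified lot, and your other stocks remain stable in it. That points to the late-passage culture itself. Even good inhibitor leaves roughly a sixth to a third of cells aneuploid, with older lines likely to sit near the top, and an individual line can end up beyond what you can use. Shopping for another supplier would add an untested reagent with no reason to expect an improvement.

Thaw passage 11 into your present medium, keep the expansion short, and karyotype as usual before injecting. If the early vials are unsuitable, subclone and choose a clone that meets your threshold. Keep the CHIR99021 you have.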